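Staining whole tadpole tails for RNA is meant to tell us when genes act during regeneration. But reagents enter the rod-like notochord easily only while it is cut open. Once the wound seals, staining fades, and you can mistake a change in access for a gene shutting down.

Sugar analysis of cellulose has a comparable weakness. An acid treatment that dissolves fine powders leaves some coarse ones partly intact, probably through slow penetration, so they seem to contain less glucose. Unequal access masquerades as unequal content.

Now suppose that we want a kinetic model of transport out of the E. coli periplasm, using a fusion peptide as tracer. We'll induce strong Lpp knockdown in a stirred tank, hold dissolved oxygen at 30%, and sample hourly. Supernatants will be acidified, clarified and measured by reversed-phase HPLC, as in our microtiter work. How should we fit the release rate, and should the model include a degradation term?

Notice that fitting a rate assumes that we can get at the tracer equally well throughout. Yet as Lpp falls, these cells shed outer membrane vesicles, probably enclosing peptide that acid then fails to extract. Those samples are our healed tails, or our coarse powder. We would underestimate release, and might invent degradation to explain the missing tracer.

So settle the measurement before fitting. With strong knockdown in a tank, HPLC can miss nearly all extracellular peptide, however good the spikes or plate results. We can't borrow the longer incubations used for tails and cellulose and assume that they work. Save untreated supernatant every hour, heat it in SDS buffer, and run Tricine gels with a standard series on each. Fit the intact-band concentrations, and admit HPLC data only after they match the gel early, midway and late in the run.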